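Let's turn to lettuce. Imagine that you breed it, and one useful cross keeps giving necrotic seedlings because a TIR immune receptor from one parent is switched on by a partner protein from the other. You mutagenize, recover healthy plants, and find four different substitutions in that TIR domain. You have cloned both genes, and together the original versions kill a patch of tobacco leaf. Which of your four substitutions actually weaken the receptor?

You will want to infiltrate each mutant with its partner. Do that, but remember that an overexpressed pair can kill even with a defective domain. So also find a TIR fragment that kills unaided, introduce each substitution, and express it alone beside the wild type. Blot both formats before the tissue collapses. If protein levels are normal and death repeatedly drops in either test, call the variant impaired. When only the fragment fails, count the defect, then check it by crossing, because we know little about how such alleles behave in plants.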